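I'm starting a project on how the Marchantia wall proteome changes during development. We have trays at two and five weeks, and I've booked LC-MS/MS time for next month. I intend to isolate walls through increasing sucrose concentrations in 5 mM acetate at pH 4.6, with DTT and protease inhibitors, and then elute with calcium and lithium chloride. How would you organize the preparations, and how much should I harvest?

Put 10 mM tris(2-carboxyethyl)phosphine (TCEP) in the grinding buffer before any thallus is disrupted. Add it fresh, with 20 mM DTT and your inhibitors, to buffer containing about 1% polyvinylpolypyrrolidone, and reset the pH to 4.6. Treat both ages identically.

With DTT as the only reductant, your older samples may come out almost black. Oxidized phenolics can bind proteins, and the resulting losses could pass for developmental changes. Acid probably disables most of the DTT, whereas TCEP keeps working. An ordinary total phenolic reading won't rule this out, and gel filtration won't reverse it.

Budget around 4 g of young tissue or 35–40 g of old tissue per preparation, as older thalli yield only about a quarter as much protein per gram. Rehearse your isolation and elution on the five-week trays first, and adjust the harvest accordingly. You want a tan extract and well-defined, reproducible SDS-PAGE bands. That check matters because the best TCEP dose is unknown, and any gain in identifications has not been measured.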